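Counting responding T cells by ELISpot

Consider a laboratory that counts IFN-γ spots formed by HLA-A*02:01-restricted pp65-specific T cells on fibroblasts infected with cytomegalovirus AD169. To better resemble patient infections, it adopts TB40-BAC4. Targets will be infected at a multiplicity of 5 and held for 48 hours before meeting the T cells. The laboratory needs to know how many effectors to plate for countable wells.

First establish whether these targets are recognized at all. Plating extra effectors compensates for a modest fall in response, but here spots may remain at background, even with IFN-γ-pretreated fibroblasts.

AD169 is a poor guide because it delivers exceptional amounts of pp65, which probably explains why the antigen seems resistant to the immunoevasin US11. When supply is lower, US11 apparently suffices, despite the absence of US2, US3 and US6 from TB40-BAC4.

Prepare a pilot plate with uninfected, peptide-loaded, AD169-infected and TB40-BAC4-infected cells from one line carrying HLA-A*02:01 and HLA-C*07:02. Test an HLA-C*07:02-restricted IE-1 clone in parallel, because its allotype is largely spared. Convert spots per effector plated to (infected − uninfected) / (peptide-loaded − uninfected). A negligible pp65 ratio with working peptide and IE-1 controls indicates poor epitope presentation. When both effectors see only peptide, verify infection by IE-1 staining.

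This loss rests on limited cytokine-release evidence and is not seen in every laboratory. Receptor-engineered T cells added at infection, for example, can recognize clinical-like virus. Test timing, dose and effector type independently before fixing cell numbers.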